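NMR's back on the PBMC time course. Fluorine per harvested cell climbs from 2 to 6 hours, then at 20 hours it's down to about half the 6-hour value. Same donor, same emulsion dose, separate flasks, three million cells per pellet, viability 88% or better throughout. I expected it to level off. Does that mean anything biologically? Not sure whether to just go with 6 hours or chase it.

My best bet is that you harvested a different mix of cells. Monocytes take up far more emulsion per cell than lymphocytes and seem to stick to plastic more after overnight labeling, so the 20-hour pellet may have lost most of its heavily labeled cells. Equal cell counts and good viability would not reveal that.

I would use 6 hours for now, and chase it with one repeat if you need overnight labeling or want to report the kinetics. Compare 6 and 20 hours, checking these in order:

1. Look for monocytes left behind. Inspect the flask after harvest, recover attached cells with cold PBS containing 2 to 5 mM EDTA and gentle scraping, and run that fraction separately by NMR. If the missing fluorine is there, try ultra-low attachment plates or polypropylene, but recheck monocyte recovery, which can stay poor even with low-attachment plastic and scraping.
2. Check whether loaded monocytes died. Disintegrated cells escape viability counts, so compare absolute monocyte numbers, including attached cells, with an untreated flask. A deficit calls for a lower dose or shorter exposure.
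3. Rule out a measurement difference. Free emulsion could inflate the 6-hour pellet, so test the last wash and keep the reference and NMR settings identical.

Stain an aliquot of each harvest for CD14, CD33 and HLA-DR, since uptake may lower surface CD14 and hide monocytes that are still there. If the monocyte fraction falls enough to explain the missing fluorine, you probably have your plateau. I would consider true label loss only if the drop persists in purified monocytes.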